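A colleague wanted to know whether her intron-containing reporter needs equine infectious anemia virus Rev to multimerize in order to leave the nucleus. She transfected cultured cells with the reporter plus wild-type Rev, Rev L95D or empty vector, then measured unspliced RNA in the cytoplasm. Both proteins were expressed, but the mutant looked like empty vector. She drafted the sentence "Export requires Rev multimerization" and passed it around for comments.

Her L95D carries no added nuclear localization signal (NLS). This substitution disrupts nuclear localization along with self-association, so it fails even on RNAs that tolerate poor multimerization. She would have seen this result whether or not her sentence is true.

She should repeat the experiment with an SV40 NLS fused to the C-terminus of full-length L95D. The fusion remains severely defective in multimerization but regains some nuclear localization. Because recovery is partial, a modest reduction will be ambiguous. Alternatively, E109K localizes normally, although its residual self-association can hide dependence.

After confirming localization by immunofluorescence and poor self-association by co-immunoprecipitation, she should run her reporter beside a short Rev-dependent control, which should stay active, and a long one, which should suffer. Each needs cytoplasmic, nuclear and total RNA measurements across Rev doses, with wild-type and no-Rev comparisons. Her claim gains support if the reporter loses clearly more than the short control. Even then, the sentence should name the transcript and its unspliced length, because longer RNAs tend to depend more on multimerization.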